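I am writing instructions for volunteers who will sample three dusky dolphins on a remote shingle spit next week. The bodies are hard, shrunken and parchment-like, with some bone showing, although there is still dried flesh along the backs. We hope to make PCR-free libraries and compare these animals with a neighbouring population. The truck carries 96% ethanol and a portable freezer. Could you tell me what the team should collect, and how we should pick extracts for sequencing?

The natural first move is to clip the tidy-looking skin and sequence whichever extract is richest. With mummified animals, that can select heavily fragmented DNA. Concentration is a very poor guide to integrity, and exposed skin probably suffers more damage than the flesh it covers.

Make frozen muscle the priority instead.

1. Have the team cut deep into the back, below and behind the dorsal fin.
2. Ask for enough muscle for several extractions per dolphin. It tends to give less DNA than skin, and some pieces give almost none.
3. Put it straight into bags in the freezer at −20 °C. Keep the ethanol for a separate piece of skin, because muscle stored in it may give shorter fragments.
4. Digest muscle for about 1.5 hours and skin overnight, then rank the extracts by integrity using electrophoresis.

That last comparison matters because findings vary from place to place, and muscle may not win on your coast. Check amount and purity separately with your provider, and use shallow sequencing to confirm how much of the DNA is dolphin.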